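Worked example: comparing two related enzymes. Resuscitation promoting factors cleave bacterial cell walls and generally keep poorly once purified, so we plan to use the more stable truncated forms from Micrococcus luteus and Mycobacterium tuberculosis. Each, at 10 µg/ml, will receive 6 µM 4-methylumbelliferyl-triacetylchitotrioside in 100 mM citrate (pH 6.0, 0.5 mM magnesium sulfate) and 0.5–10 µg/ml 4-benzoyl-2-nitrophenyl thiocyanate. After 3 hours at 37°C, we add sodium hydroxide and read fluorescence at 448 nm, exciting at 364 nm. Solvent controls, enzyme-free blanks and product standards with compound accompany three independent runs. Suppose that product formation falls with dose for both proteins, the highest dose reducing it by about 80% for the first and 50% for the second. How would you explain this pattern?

Your readout responds to free 4-methylumbelliferone, made strongly fluorescent by alkali, so a lower signal could mean either less cleavage or hidden product. Hiding is worth considering because this nitroaromatic compound may absorb near 364 nm, and sodium hydroxide can convert it to a coloured thiolate. However, your top dose is only about 35 µM, and an 80% loss would need an effective absorbance of about 0.7. More decisively, if there were no inhibition, product standards containing compound would dim just as much as the reactions, and both proteins would lose about the same fraction. Your standards correct for this, provided they get the same incubation and alkali. The enzyme-free blanks cover spontaneous hydrolysis and background fluorescence.

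Could the proteins simply be dying over three hours? The truncated forms reduce that risk, and ordinary decay also occurs in the solvent controls, so it would not create a dose response.

I would therefore explain the pattern as dose-dependent inhibition of glycoside cleavage by both preparations, with the M. luteus protein more sensitive under these conditions. Its half-inhibitory concentration lies below 10 µg/ml, while that of the M. tuberculosis protein is around 10 µg/ml. Their shared lysozyme-like catalytic domain plausibly accounts for both responding, and differences in nearby residues or accessibility could account for the unequal effect. These endpoint data do not identify the binding site or distinguish reversible binding from chemical inactivation, so report the difference as apparent potency on this substrate.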